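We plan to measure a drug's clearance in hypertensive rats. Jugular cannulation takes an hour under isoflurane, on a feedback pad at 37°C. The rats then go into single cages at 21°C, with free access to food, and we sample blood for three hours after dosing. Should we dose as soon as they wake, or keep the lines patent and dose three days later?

Your first option starts the measurement just as an external support is taken away. When equipment has been doing the work of a suppressed regulator, the controlled quantity can drift once the equipment goes, because the regulator may take longer to recover than the subject appears to.

Here the support is the pad. Isoflurane opens skin vessels and reduces heat production, and temperature control probably stays impaired after waking. Cooling generally slows drug metabolism, so you could underestimate normal clearance.

Dose three days later. Rats held at 37°C throughout surgery can still fall to about 34.5°C some 45 minutes after returning to cages at 21°C, with no test drug at all. Isoflurane's quick washout doesn't prevent this, and the climb back takes a few hours, overlapping your sampling.

On the day of surgery, put each cage half over a 37°C mat for about six hours. Follow core temperature with implanted loggers every five minutes for 24 hours, extend the warming for any rat that cools again, and confirm a normal temperature before dosing.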